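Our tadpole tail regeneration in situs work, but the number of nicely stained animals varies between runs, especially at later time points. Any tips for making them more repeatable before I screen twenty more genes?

My best bet is uneven permeabilization, since older regenerates are thicker and harder to penetrate. The notochord also seals within a day of amputation, so optimize on healed tails.

- Titrate proteinase K for each time point, trying 10 µg/ml for 10, 20 and 30 minutes. Use single-use aliquots from one lot at a fixed temperature.
- For weak notochord signal in Xenopus at one to two days, try 15 minutes' digestion, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole, watching sense controls.
- Standardize fixation, for example two hours in fresh MEMFA, and trim to the tail plus some stump.
- Match stage, cut position and rearing temperature, and exclude poor regenerators before staining. In Xenopus laevis, avoid refractory stages 45 to 47.
- Use baskets with equal numbers of tails and steady rocking.

Before screening, fix one large batch and include some with a reliable probe in every run. If those vary, look at processing; if they hold steady, look at the animals or their fixation. Hybridize on sections if late stages remain patchy or notochord expression seems to fade.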